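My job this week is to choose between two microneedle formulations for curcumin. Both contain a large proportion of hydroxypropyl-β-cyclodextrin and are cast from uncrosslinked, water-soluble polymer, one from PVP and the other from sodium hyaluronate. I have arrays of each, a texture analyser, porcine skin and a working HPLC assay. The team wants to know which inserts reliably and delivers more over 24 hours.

Most people would begin with dry strength and insertion, then compare delivery, and that is the right order here. The cyclodextrin did make me pause. Reservoirs rich in it can cause crosslinked Gantrez/PEG needles to shed tips during a day in skin, with no warning from dry tests. That matters because those needles are supposed to swell and be withdrawn whole. Mine are uncrosslinked and water-soluble, so they are meant to stay behind and dissolve. There is no intact removal to protect, and I can follow our normal plan.

1. I will inspect the arrays under the microscope, reject any with bubbles or incomplete needles, and record starting heights.
2. I will dissolve several arrays of each kind and assay their curcumin content, keeping the solutions away from light. This gives me the true applied dose.
3. I will compress fresh arrays at the same force for the same time. Percentage height loss is 100 × (initial height − final height) / initial height.
4. I will apply others to skin with a fixed force, then count the punctures and measure their depth. This deserves the most care, since needles that fail to enter will deliver little however well they dissolve.
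5. I will lift arrays at intervals to find how long the needles take to disappear. Shortening at this stage is the intended behaviour.
6. I will run replicate diffusion cells for 24 hours, using a receiver medium in which curcumin stays dissolved and stable. Afterwards I will assay the receiver fluid, cleaned skin, surface washings and leftover backing to account for the dose.

I will recommend whichever formulation inserts consistently and delivers more into and across the skin, provided the difference exceeds the scatter between replicates. A glucose comparison or a switch to a crosslinked gel would add nothing to this decision.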